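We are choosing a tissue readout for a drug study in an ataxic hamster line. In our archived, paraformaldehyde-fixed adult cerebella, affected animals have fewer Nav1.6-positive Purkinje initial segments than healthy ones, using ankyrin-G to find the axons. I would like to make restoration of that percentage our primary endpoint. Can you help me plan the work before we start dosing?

First make sure there is something to restore. Segments that contain Nav1.6 can look empty after paraformaldehyde or with a weak antibody, and one genotype can suffer more than the other. With improved staining, both may be almost fully positive. Your archive therefore cannot yet establish even a partial reduction.

Take untreated affected and healthy hamsters. Flush with PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and postfix overnight. Try channel antibodies on healthy cryosections until nearly every Purkinje segment labels.

Co-stain for Kv1.2 and select segments by the pinceau that wraps them, as ankyrin-G marks too many neighbouring structures in the granule layer. Each animal's score is 100 × Nav1.6-positive segments / Kv1.2-identified segments. Support for this approach is limited to mice, so confirm that pinceaux are clear in both hamster groups.

If the gap persists, size the drug study from the new counts. If it closes, choose another endpoint. Consider recording sodium current, which can be low even when the positive fraction is normal.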